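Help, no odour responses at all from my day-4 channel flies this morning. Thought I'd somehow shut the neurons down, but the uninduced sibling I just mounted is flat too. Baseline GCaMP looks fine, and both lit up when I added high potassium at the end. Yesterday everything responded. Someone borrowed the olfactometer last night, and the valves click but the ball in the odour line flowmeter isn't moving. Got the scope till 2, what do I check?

Your odour line almost certainly has no airflow, so start there. The valves can click without any air passing, and the potassium responses show that the neurons and GCaMP still work. Don't mount another channel fly until that ball moves.

First check the supply, since the borrower may have closed the cylinder or wall tap, switched off the pump or shut the flowmeter's needle valve. If the carrier stream is flowing, the shared supply is fine and the fault is in the odour branch. Next look for tubing that is disconnected, kinked or on the wrong port, then for loose vial caps or reversed check valves. If there's a mass flow controller, check its power and setpoint. Message the borrower now to ask what they changed.

If nothing is obvious, open the odour valve and disconnect the tube entering the flowmeter. No air there means the fault is upstream, so work back towards the source. If air is arriving, reconnect it and remove the outlet tube. A ball that now rises means a downstream blockage, while one that stays down means a closed needle valve or stuck ball, which a gentle tap may free.

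Once flow is back at yesterday's setting, dip the delivery end in water to confirm bubbles during a pulse, then dry and reposition it. Make sure the vials are yours, flush with clean air for five minutes, and test a fresh uninduced fly with your most reliable odour. Don't reuse the potassium-treated preparations.

If it isn't fixed in half an hour, put odour on filter paper in a Pasteur pipette and puff it into the carrier stream or gently at the antennae, with a solvent puff as a control. That will tell you whether the day-4 flies respond, although the amplitudes won't be comparable with yesterday's. Log this morning's recordings as delivery failures, and keep some induced flies for tomorrow, labelled as day 5.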